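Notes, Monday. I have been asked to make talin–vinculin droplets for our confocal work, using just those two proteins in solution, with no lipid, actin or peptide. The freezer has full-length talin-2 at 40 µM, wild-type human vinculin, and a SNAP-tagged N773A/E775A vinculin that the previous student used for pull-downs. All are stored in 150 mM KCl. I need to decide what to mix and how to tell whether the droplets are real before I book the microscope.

The pull-down mutant is tempting, but I need a new construct. Talin will be autoinhibited, and nothing else in this tube can open it, so vinculin must be open enough to engage it and link it into a network. Vinculin's head holds its tail through two contacts. N773A/E775A weakens only one, and with either intact I should expect essentially no droplets. The talin-binding D1 fragment fails too, probably because it cannot connect talin dimers.

1. I will add K944Q, R945Q and K1061Q to full-length N773A/E775A vinculin, express it in bacteria with a C-terminal SNAP–His tag, and label it. These five changes suffice, though fewer might work.
2. I will confirm that our talin-2 has its dimerisation domain. Talin-1 would give smaller droplets. Talin-2 E1772A could increase condensation, but does not condense alone.
3. I will premix the stocks, then dilute into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Condensation is salt-sensitive, so the KCl from the stocks must count towards that total.
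4. I will start with an equimolar series from 1 to 6 µM, image after one hour at room temperature, and choose a concentration from total droplet volume.
5. I will look for spheres that fuse and recover after bleaching, comparing samples of equal age because recovery slows with time.
6. I will run three controls. Wild-type vinculin should fail, as should the fivefold mutant with A50I added to block talin binding. Talin lacking its dimerisation domain should condense far less.

If the wells stay clear, I will check the vinculin construct before adding crowder. The two-contact requirement is established for low-salt, crowded conditions in vitro, so in another buffer I would compare both mutants directly.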